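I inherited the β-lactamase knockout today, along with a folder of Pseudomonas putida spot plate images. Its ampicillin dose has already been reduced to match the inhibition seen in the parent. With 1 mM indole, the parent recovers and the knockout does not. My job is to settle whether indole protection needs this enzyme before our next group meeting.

Ordinarily I would repeat this at 1 mM, but that dose was chosen for the parent, and the deletion may have moved the effective concentration. Matching ampicillin doesn't address that.

I'll try 0, 0.1, 0.25, 0.5 and 1 mM indole, separately enclosed, with and without each strain's ampicillin dose, adding 0.05 and a tolerated 2 mM if needed. The evidence is too thin to predict the direction. If relative survival reproducibly improves anywhere, the enzyme isn't strictly required. I'll claim dependence within this range only for a flat response that complementation repairs.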